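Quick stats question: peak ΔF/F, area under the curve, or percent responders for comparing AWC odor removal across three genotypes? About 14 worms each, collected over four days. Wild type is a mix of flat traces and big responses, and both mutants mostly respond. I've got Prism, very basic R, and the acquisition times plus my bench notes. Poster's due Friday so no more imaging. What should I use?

Use peak ΔF/F in a fixed window, say 10 seconds after removal, from lightly smoothed traces. Plot one dot per worm, colored by day, with medians, and run Kruskal-Wallis with Dunn's comparisons against wild type in Prism. Area is better if duration is your question. Percent responders has little power with 14 worms, so just give the counts.

First, though, sort the wild-type traces by day, acquisition time and, if you can reconstruct it, time off food. Wild-type AWC can stay flat straight from food, so your mutants might have lost that feeding control without being more odor-sensitive. Labs differ on this, so see whether your flat worms left food most recently. If the flat ones cluster, check whether the genotype difference holds among comparably treated worms and say so on the poster.

Keep flat traces unless your notes document a technical failure, and show a heatmap of every worm, since an average would hide the split.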